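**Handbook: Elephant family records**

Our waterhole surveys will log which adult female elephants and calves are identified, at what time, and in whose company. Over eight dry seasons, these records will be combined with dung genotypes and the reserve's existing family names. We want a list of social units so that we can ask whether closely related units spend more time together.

The usual shortcut links animals identified close together in time in at least two years, but it never counts time apart or lets a link expire. Its two-hour version is known to hide merger and subdivision in one Eastern Caribbean sperm whale population. Check for the same in elephants.

1. **Keep the reserve's names beside the provisional units.** Overwriting them can conceal a merger.
2. **Take subsets from those names or another season's associations.** Chance groupings then cannot confirm themselves.
3. **Compare same-day identification rates between and within subsets every year, excluding mother–calf pairs.** Much lower rates between subsets reveal a gap, although true separation and incomplete sightings of a scattered family both remain possible. Mark sparse years as unknown.
4. **Record the pattern.** Without a gap, keep the unit. For steady convergence, retaining both names and a merger date is workable. For a lasting or fluctuating gap, first try one unit with labelled subsets.
5. **Test kinship both pooled and split.** No established cutoff distinguishes those patterns.
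6. **Repeat between-unit tests without any merging pair.** One related pair can supply most of a weak trend, so report both results.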